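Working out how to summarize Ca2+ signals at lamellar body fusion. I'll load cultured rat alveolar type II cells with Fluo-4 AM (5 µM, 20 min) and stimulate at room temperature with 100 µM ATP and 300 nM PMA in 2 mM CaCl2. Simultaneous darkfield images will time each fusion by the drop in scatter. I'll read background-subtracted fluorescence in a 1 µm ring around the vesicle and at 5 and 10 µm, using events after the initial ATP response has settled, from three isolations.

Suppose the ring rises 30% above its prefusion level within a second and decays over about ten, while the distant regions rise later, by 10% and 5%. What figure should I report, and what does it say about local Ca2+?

The obvious reading is a brief Ca2+ rise that starts at the fusing vesicle and weakens as it spreads. Could fusion simply shift dye into the ring? That would need a substantial increase in the cytoplasm sampled there, but lamellar bodies stay in place and empty slowly. Free dye also evens out across a micrometer in well under a second, and local redistribution would not produce delayed increases 5 and 10 µm away. The Ca2+ reading holds. I'll report a peak perivesicular ΔF/F0 of 0.30 (a fluorescence change, not a concentration change), versus 0.10 and 0.05 farther out, indicating a localized, fusion-associated Ca2+ transient lasting about ten seconds.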